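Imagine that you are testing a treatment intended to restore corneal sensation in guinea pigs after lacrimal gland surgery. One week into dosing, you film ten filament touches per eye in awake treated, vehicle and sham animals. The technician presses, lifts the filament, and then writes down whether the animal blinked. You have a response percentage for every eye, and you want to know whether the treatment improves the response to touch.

A specialist would notice that the verdict is written after the filament lifts. It therefore includes blinks to pressure and blinks on release. In recently operated tear-deficient rats, the first kind can dwindle while the second becomes frequent enough to push the total above normal. Here, that could make a poorly responding cornea look recovered, or even hypersensitive.

So replay the videos blind, and ask when each closure starts. The percentage of valid touches with closure starting while the tip is on the eye is your sensitivity score. Next, find the percentage with a blink only just after removal, trying half a second as the window and checking it against unstimulated footage. Report both numbers and their total. Suppose that three of ten touches draw pressure blinks and six others draw only release blinks. The technician records 90%, although sensitivity is 30%.

Judge the treatment by the pressure score. The rat evidence is slight, and we do not know what causes release blinks, so see whether your guinea pigs produce them. If they seldom do, the distinction changes little.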